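X-ray absorption is used to work out how an enzyme's two iron atoms are joined. A strong pre-edge peak suggests an open core, yet a distorted closed core can give the same calculated intensity.

RNA length is used to locate where transcription starts, with one nucleotide withheld to halt the polymerase. If the halt leaks, RNA from a later start can reach the length expected from an earlier one. Both methods give one number for two different things.

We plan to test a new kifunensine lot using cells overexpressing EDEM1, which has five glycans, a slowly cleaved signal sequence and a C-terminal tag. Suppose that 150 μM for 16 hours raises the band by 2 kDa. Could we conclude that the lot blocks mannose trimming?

This test also rests on one number, which anything of similar mass could supply. Retained mannose would add 0.8–3.2 kDa, while an uncleaved signal sequence, our equivalent of the distorted core or overrun RNA, would add 2–4 kDa. We could overrate the lot's effect on trimming.

Under these conditions, treated EDEM1 stays slower even without its N-glycans. Delayed cleavage is plausible but unproven. Before passing the lot:

1. Split denatured control and treated lysates, and remove N-glycans from half with PNGase F.
2. Run all four on one gel, digests adjacent, and confirm complete digestion.
3. Subtract the gap after digestion from the gap before it. Count only that difference as evidence of retained mannose.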